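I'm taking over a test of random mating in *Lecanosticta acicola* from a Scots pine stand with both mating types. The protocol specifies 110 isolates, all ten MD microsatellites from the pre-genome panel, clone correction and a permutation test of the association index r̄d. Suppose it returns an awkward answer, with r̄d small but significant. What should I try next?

A small excess in a pooled statistic could come from just a few of its components, and mine were chosen before anyone could check that they were separate. Two readings of one source will covary under almost any hypothesis. Gathering more observations only makes that covariance more convincing.

Here r̄d pools 45 marker pairs. A couple of physically joined pairs could lift it by a few hundredths, and I'd be reporting partial clonality on the strength of where the primers sit.

In the assembled genome, MD1 contains MD11, and MD6 shares 66 nucleotides with MD10, which leaves me at most eight independent loci. So I'll return to the uncorrected table and retain the better-scoring member of each pair with the other six. I'll redefine genotypes, clone-correct afresh and rerun `ia` with 999 permutations, then repeat using the opposite members. Significance that appears only when partners are included together would point to redundancy. If it survives both reduced sets, I'll look for mixed lineages and test within them where numbers allow, still using one marker per pair.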